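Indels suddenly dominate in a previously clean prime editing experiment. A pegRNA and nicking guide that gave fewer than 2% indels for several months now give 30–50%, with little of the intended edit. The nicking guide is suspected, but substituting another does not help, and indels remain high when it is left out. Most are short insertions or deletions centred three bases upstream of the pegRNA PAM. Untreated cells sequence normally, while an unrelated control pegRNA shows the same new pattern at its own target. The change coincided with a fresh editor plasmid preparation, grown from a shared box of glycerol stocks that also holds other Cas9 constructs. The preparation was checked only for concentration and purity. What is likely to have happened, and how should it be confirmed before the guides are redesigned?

The new preparation probably encodes an active Cas9 nuclease, through a wrong or mixed glycerol stock. Indels three bases upstream of the PAM at unrelated targets, without a second nick, indicate double-strand breaks. Keep the guides and quarantine the preparation.

- Order whole-plasmid sequencing, checking for H840A, an intact reverse transcriptase and mixed reads. A digest is quicker, but can miss a nuclease prime editor.
- Compare the suspect preparation with an old or independently verified one, using the control pegRNA alone, and sequence at 72 hours. Indels should follow the new preparation.

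To recover, retransform verified plasmid or reorder it, pick a single colony, and sequence the preparation before making a new stock. Repeat the affected experiments and warn everyone who uses the box.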